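An assay can overlook real activity by insisting that it show itself in one particular way.

In fruit flies, a reporter placed inside a gene marks DNA rearrangement by glowing, which also requires the cell to express it. Some cell types stay dark, possibly because they shut down that stretch of chromosome, so counting bright cells may undercount rearrangements.

In immunology, a protein made in bacteria can seem clean to cells that sense only endotoxin, yet still provoke human immune cells. The probable culprits are lipoproteins, which use another receptor. Each test has an entry requirement that real positives needn't meet.

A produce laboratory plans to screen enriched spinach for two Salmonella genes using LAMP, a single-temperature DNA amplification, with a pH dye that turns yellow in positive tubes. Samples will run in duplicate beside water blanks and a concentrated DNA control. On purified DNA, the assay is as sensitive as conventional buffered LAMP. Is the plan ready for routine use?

This signal also carries an entry requirement, and whatever misses it will be called negative. Copying DNA is the activity, while making enough acid is the counterpart of expressing the reporter or fitting the receptor. Lightly contaminated spinach could pass as clean. Unlike the immunologist, though, this laboratory needs no broader detector, only another view of the same target.

A pH-dye reaction can amplify without turning yellow, sometimes for just one primer set and only in food extract. For spinach this is a suspicion, to be settled before launch. Add 1, 10, 100, 1,000 and 10,000 colony-forming units to replicate clean portions and process them normally. For each gene, compare colour, a gel of those reactions, and buffered LAMP. Until a target matches, confirm its colour-negatives with the buffered assay.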